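"The added nucleotide must be contaminated" is the hasty verdict when it makes a polymerase's product vanish. Yet with an RNA polymerase that holds its template rigidly, a primer with one matching base too many can fail once a perfectly good nucleotide is supplied. The nucleotide probably takes the position that the badly seated primer needs.

In general, a useful ingredient can subtract from a result by occupying another's place.

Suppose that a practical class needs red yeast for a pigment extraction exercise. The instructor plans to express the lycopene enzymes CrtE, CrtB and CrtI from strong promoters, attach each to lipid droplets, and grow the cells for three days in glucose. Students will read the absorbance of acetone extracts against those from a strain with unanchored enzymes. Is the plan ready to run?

Here too, several useful components need one location.

| Polymerase assay | Yeast |
|---|---|
| Active site | Droplet surface |
| Primer | CrtI, whose substrate, phytoene, is oily |
| Added nucleotide | Anchored CrtE and CrtB |
| Lost band | Possibly a paler extract |

The triple fusion might beat the unanchored control and still make less than a simpler strain, a loss this plan cannot reveal. Unlike the nucleotide, the competitors can do their jobs elsewhere, in the cytosol.

Because anchored proteins seem to compete for surface, several anchors can yield much less than the best one. Results vary between laboratories, so test before the class. Anchor CrtI alone, once facing inward and once outward, and separately anchor CrtE alone facing outward. Confirm localization by microscopy and compare all three with the parent. Combine only helpful fusions, and give students a combination only if it outperforms the best single fusion grown alongside it.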